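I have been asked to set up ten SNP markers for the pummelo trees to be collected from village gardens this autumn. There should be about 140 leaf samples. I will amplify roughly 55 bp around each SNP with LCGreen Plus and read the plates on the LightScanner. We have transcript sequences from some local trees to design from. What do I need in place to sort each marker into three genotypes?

The signal is dye fluorescence falling as duplexes separate. A heterozygote's two alleles reanneal into matched and mismatched pairs, which give its characteristic outline. That outline can be distorted in pummelo if the tree is heterozygous under a primer as well. Even a 5' position can do it, so my habit of guarding only the 3' end won't be enough.

My main job is therefore to align the local sequences and place both primers entirely on invariant stretches. I'll design fourteen markers so that I have reserves.

Garden trees may hold variants our sequences lack. I'll pilot two dozen from different villages, read both normalised and derivative curves, and stay alert for new shapes later. Any second heterozygote pattern goes unscored until I have repeated it alongside an ordinary heterozygote and the two homozygotes.

I'll also have each curve group, homozygotes included, sequenced from outside primers. Markers that agree and show one heterozygote pattern stay. Any that keeps showing two gets replaced by a reserve.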